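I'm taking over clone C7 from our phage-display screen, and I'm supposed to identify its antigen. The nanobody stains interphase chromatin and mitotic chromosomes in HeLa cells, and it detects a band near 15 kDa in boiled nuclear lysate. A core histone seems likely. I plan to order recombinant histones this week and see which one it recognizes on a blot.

Single histones could all be blank even if I'm close. Chromatibody gives this sort of band yet binds only the H2A–H2B heterodimer. Its ELISA specificity is solid, though its blots are unquantified and needn't predict C7's. I'll order the dimer too, and run it beside matched amounts of each histone and my lysate. If a lone histone reacts, no partner is needed. If only the dimer does, I'll name it after confirming by ELISA on subunits and dimer, and by overlaying each blotted histone with its soluble partner.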